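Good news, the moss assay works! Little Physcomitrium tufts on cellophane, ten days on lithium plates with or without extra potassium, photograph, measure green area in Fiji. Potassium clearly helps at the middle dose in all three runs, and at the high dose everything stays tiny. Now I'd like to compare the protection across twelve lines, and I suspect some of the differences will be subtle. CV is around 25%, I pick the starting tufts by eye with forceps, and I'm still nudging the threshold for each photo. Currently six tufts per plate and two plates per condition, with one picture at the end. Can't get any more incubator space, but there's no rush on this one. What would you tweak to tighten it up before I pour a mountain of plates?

Photograph every plate on day 0 and measure each tuft against its own starting area. Picking by eye is probably your biggest source of scatter, and this corrects much of it without more space. Add pictures on days 3 and 7, and use the slope of log area as your growth rate.

I'd also make these changes:

- Standardise the starting tissue. Use protonemata about seven days after blending, cut with a 1 to 2 mm biopsy punch, or spot equal volumes of blended suspension if plugs tear.
- Stop nudging the threshold. Fix the lighting, camera height, exposure and white balance, then run one colour threshold in a Fiji macro.
- Mix lines within plates. Put one tuft of each of the twelve on every plate if they won't touch, or split them randomly across your two plates. Shuffle shelf positions too.
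- Replicate over time. Drop the high dose and aim for five or six independent runs, since tufts sharing a plate aren't independent treatment replicates.

Keep control, potassium-only, lithium and lithium-plus-potassium plates in every run. Compare lines on the growth gained from potassium under lithium, minus any gain without lithium, with run and plate in the model.

Before pouring, try the fixed threshold on your old photos, then do one pilot to check that the middle dose partly inhibits all twelve lines.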